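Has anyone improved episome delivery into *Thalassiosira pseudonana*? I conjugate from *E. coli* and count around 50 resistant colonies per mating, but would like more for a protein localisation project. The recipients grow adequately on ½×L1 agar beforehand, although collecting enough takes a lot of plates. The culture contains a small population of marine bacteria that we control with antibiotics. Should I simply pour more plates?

Test the recipient growth medium before scaling up. In *Phaeodactylum tricornutum*, growth on ½×L1 agar containing 5% LB gives about twice the cells, and about twice the exconjugants from the same number of cells. The assumption that organic nutrients only feed contaminants can therefore be costly, even in a culture with some bacteria. However, the evidence is narrow and the mechanism unknown, so your species may respond differently.

To find out, sterilise 10 g agar in 450 mL water, let it cool to 50°C, and stir in 500 mL sterile L1 plus 50 mL LB. Make a control batch with sterile water replacing the LB. Spread equal inocula on several plates of each and grow them for four days at your normal light and temperature.

Count the diatoms harvested and examine them for bacterial overgrowth. Then adjust both suspensions to the same density and mate them with one donor preparation, keeping later steps identical. Matching density separates better recipients from merely more recipients. Adopt LB if the overall yield improves and bacteria stay sparse.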